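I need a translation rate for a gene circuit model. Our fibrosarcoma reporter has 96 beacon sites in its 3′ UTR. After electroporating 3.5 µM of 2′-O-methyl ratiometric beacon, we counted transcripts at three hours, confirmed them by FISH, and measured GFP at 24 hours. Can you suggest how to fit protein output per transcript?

Your 3.5 µM loading stands out, because that much beacon can elevate both mRNA and protein, biasing the fit. FISH sees the same altered RNA and cannot clear it. Before fitting, titrate 0.05-5 µM and find where the fraction of FISH spots matched by beacons plateaus at five hours. Independently, compare RT-qPCR and GFP cytometry with cells electroporated without probe at three and 24 hours. If 3.5 µM shifts either, collect both model inputs again at the lowest plateau dose that shifts neither, likely around 0.4-0.8 µM.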